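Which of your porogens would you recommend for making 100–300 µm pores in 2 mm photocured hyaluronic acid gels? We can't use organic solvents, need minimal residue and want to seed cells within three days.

I'd choose uncrosslinked gelatin microspheres, which melt out at 37 °C without solvents or chelators and leave only traces of a cell-friendly protein. I can't confirm a particular product, so check that the grade is uncrosslinked and that its quoted size is for hydrated particles.

Sieve them cold and fully swollen to about 150 to 250 µm, allowing for the HA to swell after curing. Drain them well and mix with chilled precursor at about 60 to 70% by volume. The particles must touch, because isolated pores trap gelatin and exclude cells. A reasonable starting formulation is 2 to 3% methacrylated HA with 0.05 to 0.1% LAP, cured at 405 nm and around 10 mW/cm² for one to two minutes per side. Keep the mold below about 20 °C, since lamp heat can melt the template early.

Work with sterile materials and cast on day one. Wash in at least 50 volumes of PBS at 37 °C with gentle rocking, changing it three or four times daily through day two. Equilibrate in medium overnight and seed on day three. A BCA assay on the washes will show when release has ended, but also stain a cut spare gel with Coomassie beside a porogen-free control to check the center. If gelatin remains, pack more densely next time or use a brief collagenase treatment and rinse thoroughly, provided your gel has no collagenase-sensitive components.

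If you must avoid animal material, use calcium alginate beads and remove them with 50 mM citrate or EDTA, though long chains can stay trapped after the beads dissolve and alginate lyase may be needed. Even low-viscosity grades can linger, so buy very short-chain alginate, as shortening it yourself would overrun your three days. Clearance varies between gels, so check the center of a pilot made with fluorescent alginate. Cryogelation is the best alternative if you want no porogen residue at all, but it needs more tuning for pore size. Salt and sugar dissolve too readily in aqueous precursor.

For seeding, wick liquid out of the pores first and add a small, concentrated drop of cells to each face. Most cells attach poorly to plain HA, so include RGD if you need spreading.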